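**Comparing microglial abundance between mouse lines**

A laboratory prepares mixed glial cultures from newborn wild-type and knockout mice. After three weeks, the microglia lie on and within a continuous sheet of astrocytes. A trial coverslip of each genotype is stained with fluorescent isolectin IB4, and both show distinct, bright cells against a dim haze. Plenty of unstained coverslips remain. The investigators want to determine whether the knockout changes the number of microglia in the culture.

Such images arise when the lectin binds strongly to round, activated microglia and weakly to the surrounding layer. Ramified microglia may be no brighter than that layer, so lowering the threshold adds background along with cells. If two thirds of the microglia are ramified, a lectin count could find as few as one third. A genotype that merely makes cells rounder could then appear to have more of them.

Totals should therefore come from Iba1 or CD11b, which label both forms.

1. Fix for 25 minutes in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and block in 2% donkey serum for two hours. Process both genotypes together.
2. Apply rabbit anti-Iba1 overnight at 4°C. Begin at 1:800, titrating on untreated cultures until thin processes are distinct.
3. Add a Cy3 secondary antibody for one hour, a nuclear stain, and FITC-IB4 in buffer containing calcium.
4. Acquire at least ten random fields per culture at constant settings, without consulting the lectin channel.
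5. Count every nucleus within an Iba1-positive cell body and divide by area. This density answers the question about abundance.
6. Count round, IB4-bright, Iba1-positive cells separately, using fixed size and intensity limits calibrated on coded, hand-scored images. Divide by the Iba1 total to obtain the round fraction. Any claim of activation also needs a marker such as MHC II.

The evidence that IB4 misses cells is qualitative and comes from rat mixed cultures, so the loss in mouse cultures must be checked. Score untreated coverslips by lectin alone, reveal Iba1, and calculate the proportion detected for each shape. Sugar competition tests specificity and cannot expose overlooked cells. IB4 alone is acceptable for totals only once it agrees with Iba1 in the preparation at hand.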